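Dear student,

A crystallographer naturally assumes that a purified fraction stays as collected. Yet some proteins drift between single and paired forms in the refrigerator, until a fraction that once crystallised no longer will.

Likewise, thawed, unfixed brain digests itself while soaking in a warm metal stain, probably before the stain gets inside, and few neurons appear. Both samples change while their owners wait. Now consider your plan.

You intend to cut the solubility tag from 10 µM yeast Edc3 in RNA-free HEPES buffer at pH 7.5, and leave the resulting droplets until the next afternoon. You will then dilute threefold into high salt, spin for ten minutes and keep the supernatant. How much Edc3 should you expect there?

Your molecules spend a day packed together, and anything free to rearrange has less of its starting form left with each delay. The droplets are your refrigerated fraction, probably settling into a more stubborn state. Expect a poor supernatant, with much of the Edc3 discarded in the pellet.

Haste alone won't save it, for reasons no analogy supplies. Edc3 condenses below 1 µM and resists salt and glycerol. It does dissolve in arginine, needing less at one hour than at one day. Within an hour of condensation, give small aliquots 0, 50, 100, 250, 500 and 750 mM pH-adjusted arginine. Compare spun and unspun samples on a gel, and adopt the lowest concentration that recovers nearly everything.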